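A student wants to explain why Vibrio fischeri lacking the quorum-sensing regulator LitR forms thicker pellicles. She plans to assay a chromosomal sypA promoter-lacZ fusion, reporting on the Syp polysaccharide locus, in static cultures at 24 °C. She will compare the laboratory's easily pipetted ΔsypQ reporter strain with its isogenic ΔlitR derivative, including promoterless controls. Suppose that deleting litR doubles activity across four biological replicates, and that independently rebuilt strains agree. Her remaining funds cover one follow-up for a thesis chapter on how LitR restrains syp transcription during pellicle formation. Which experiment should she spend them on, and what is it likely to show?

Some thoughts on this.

The natural next step would be to test LitR binding at the sypA promoter, or its dependence on the activator SypG, expecting to trace a route of repression. Four replicates and rebuilt strains make noise or a stray mutation unlikely, and the promoterless controls cover background activity. I'd believe the doubling.

But could it be real while LitR does little to syp transcription in a pellicle? Both reporter strains lack SypQ, a glycosyltransferase needed to make the polysaccharide. They pipette easily because they can't build the structure she wants to explain. In static culture, a pellicle holds cells densely at the air interface, changing their oxygen supply, growth and exposure to autoinducers, all of which could matter for a quorum regulator. Interrupting polysaccharide assembly might also stress the envelope and alter signalling to the promoter. Sharing the deletion doesn't cancel these effects if they change what LitR does.

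Nor does the thicker pellicle independently establish more syp transcription. Cellulose, surface adhesin retention and control of Syp production after transcription could each thicken it. Her only link is thus a modest effect in cells that cannot form a normal pellicle, and even a positive binding assay would leave that gap open.

I'd spend the money repeating the reporter comparison with sypQ intact, with and without litR, alongside the existing pair during pellicle formation. She should harvest and disrupt whole cultures and normalize to protein, since clumps make optical density unreliable. My expectation, held with only moderate confidence, is that the doubling will recur in ΔsypQ but shrink or disappear in the pellicle formers. The chapter would then describe a background-dependent transcriptional effect, with LitR probably restraining pellicles largely by another route.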